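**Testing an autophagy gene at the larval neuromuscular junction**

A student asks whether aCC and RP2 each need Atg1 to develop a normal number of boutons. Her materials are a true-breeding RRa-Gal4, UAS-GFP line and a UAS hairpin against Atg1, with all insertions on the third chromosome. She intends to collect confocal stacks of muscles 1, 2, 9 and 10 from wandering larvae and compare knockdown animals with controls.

Most people would cross the two lines and dissect the first generation. That serves for aCC, but leaves only one copy of the driver-GFP chromosome. Such third instars show GFP on muscle 1, while endings on muscles 2, 9 and 10 generally stain for HRP alone. RP2 becomes visible with two copies. A normal RP2 terminal after an outcross therefore says little about its need for Atg1.

To test both neurons, she should proceed as follows.

1. Cross driver to hairpin and collect virgin daughters, because meiotic recombination occurs in females.
2. Mate them to third-chromosome balancer males and establish lines from individual candidate recombinants over TM6B marked with Tubby.
3. Confirm that Gal4, reporter and hairpin are all present, for example by PCR.
4. Cross a confirmed line to the homozygous driver stock and pick non-Tubby larvae. This is the decisive step, since it supplies two copies of driver and reporter together with one hairpin.
5. Prepare controls with the same two copies and no Atg1 hairpin. Muscles 9 and 10 are now targeted, so they offer no internal negative control.
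6. Stain a trial group of wandering larvae, reared at the experimental temperature, for GFP and HRP. Find RP2 just posterior to aCC and note what proportion of hemisegments show labeling on each muscle.
7. Establish knockdown in each cell, then count only its own boutons, excluding neighboring inputs.

She should let the trial staining decide whether to continue. Laboratories disagree about this pattern, and its support is qualitative and comes from a single stock. Neither warmer rearing nor antibody amplification should be assumed to substitute for homozygosity. Nor does a dark RP2 prove that Gal4 was never active, because heterozygotes also have less reporter and can express in both neurons as embryos and first instars.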